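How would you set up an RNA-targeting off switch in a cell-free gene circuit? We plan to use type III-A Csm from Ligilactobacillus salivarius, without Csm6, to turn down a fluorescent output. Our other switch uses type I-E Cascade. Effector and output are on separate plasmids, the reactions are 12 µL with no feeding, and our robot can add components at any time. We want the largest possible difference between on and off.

Best answer: Be careful with that freedom to add things whenever you like. Two parts that do the same job on a circuit diagram can have quite different timing requirements. Making one in advance also means asking it to work in an older reaction, and a schedule tuned for one part may conceal the activity of its replacement.

Your two switches are such a pair. Expressing Cascade for three hours before the output plasmid arrives deepens its off state. Doing that with this Csm can leave no visible off state at all, so the obvious optimisation could make you abandon a usable part. The cause is unknown. One untested idea is that Cascade can simply stay bound to DNA, while Csm must keep clearing fresh RNA as the extract ages.

Build the Csm version with every plasmid present from the start. Use 1 nM of the plasmid encoding Csm, Cas6 and the array, and 0.5 nM output plasmid. For inducible T7 expression, include 0.2 nM polymerase plasmid and 0.5 mM IPTG. Follow fluorescence for 16 hours at 29°C, taking a nontargeting guide as your on state. Make several guides complementary to the early part of the output transcript. That preference is provisional, but a switch aimed only at a late site may stay on even when the complex is active.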